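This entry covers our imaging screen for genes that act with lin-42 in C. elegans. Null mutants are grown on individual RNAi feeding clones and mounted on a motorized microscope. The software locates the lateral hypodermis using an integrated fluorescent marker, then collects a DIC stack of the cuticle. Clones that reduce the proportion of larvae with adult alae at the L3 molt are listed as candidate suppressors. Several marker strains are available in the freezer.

A quick hit list could credit RNAi clones with a loss of alae caused by the focusing marker. Unmarked lin-42 nulls nearly always make precocious alae, but expect almost none with scm::gfp and a large reduction with mlt-10::gfp. Against the usual penetrance, even inactive clones would look like hits. Against a marked control, little phenotype would remain to suppress.

1. Measure the unmarked null on empty-vector bacteria, focusing manually by DIC. Record absent, partial and complete alae, because overall frequency can hide differences in completeness.

2. Hatch all strains onto food at low density, because starvation also suppresses the phenotype. Plate more than four times the number needed, since about three quarters arrest young.

3. Follow individuals through their molts to confirm that vulval invagination marks the L3 molt in growing nulls. This keeps staging comparable.

4. Test the intended marker in the mutant, alongside the unmarked mutant, before screening. This step matters most. Try elt-5::his-24::mCherry first, as it appears to preserve the phenotype. Expression pattern is no guide, because all three reporters are hypodermal. Marked wild types have no early alae to lose, and normal seam counts do not exclude suppression.

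5. Compare the any-alae and complete-alae fractions by Fisher's exact test. About 20 animals per genotype reveal gross interference, while estimating a fraction near 50% within ten percentage points takes about 100.

6. Replace any marker that shifts the result, or keep it for cell counts and score alae manually in unmarked animals. Otherwise the screen starts from an already suppressed strain.

7. Confirm every hit without the reporter, so that the effect can be assigned to the gene. If follow-up work gives weak rescue with a multicopy transgene, include a promoter-only array, since extra promoter copies might contribute.

The evidence covers alae in one null allele, and the mechanism is untested. For other mutants or single-copy markers, let step 4 decide.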